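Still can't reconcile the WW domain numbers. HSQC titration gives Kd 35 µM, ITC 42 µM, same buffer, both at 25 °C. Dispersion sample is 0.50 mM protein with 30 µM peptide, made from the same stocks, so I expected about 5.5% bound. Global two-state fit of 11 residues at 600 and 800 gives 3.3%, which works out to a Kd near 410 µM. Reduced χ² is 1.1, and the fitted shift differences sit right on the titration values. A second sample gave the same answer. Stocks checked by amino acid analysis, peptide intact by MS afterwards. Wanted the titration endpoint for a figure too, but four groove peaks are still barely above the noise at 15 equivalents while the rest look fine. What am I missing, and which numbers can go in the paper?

My best bet is that your fit gives free and bound protein the same R2. Faint groove peaks near saturation suggest exchange between bound conformations, which raises the bound R2. The fit compensates by lowering the bound fraction, pB, while χ² and shifts still look right. The discrepancy is also smaller than it looks, because you get free peptide by subtraction, so missing 40% of the complex inflates the Kd tenfold.

I'd work through these in order:

1. Refit both fields using the Bloch-McConnell equations with pB fixed at 5.5%. Float free and bound R2 per residue and field, one kex, and one shift difference per residue. It should fit at least as well, preserve the shifts and put large bound R2 values in the groove. Matching the Kd proves nothing, since you imposed it.

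2. Run CPMG on the endpoint sample, then double the peptide and repeat. Broadening that persists unchanged belongs to the complex. Try warming to recover the four peaks, which would support exchange, and use their neighbours if they remain too weak.

3. If doubling the peptide roughly halves the excess broadening, those peaks reflect incomplete saturation. At 100 µM protein, 15 equivalents leaves about 3% free, enough to broaden peaks with large shifts. Then check the ITC stoichiometry, since peptide that is only 60% competent to bind could pass both amino acid analysis and MS, and the refit could hide that. A value near one largely excludes it; otherwise, repurify.

4. Run apo CPMG if you haven't, since WW domains can have their own exchange. Any dispersion there needs modelling, or those residues excluded.

Publish 35 and 42 µM as the affinity, with their errors, and report the shift differences. The 410 µM should not appear as a Kd. If the checks pass, report koff = (1 − pB)kex and kon = koff/Kd from the refit, repeating it across your Kd and concentration uncertainties. Give the conventional koff alongside, since its kex may absorb the R2 difference. Label the bound R2 values as effective, because characterising the bound conformations needs more data and at least three states.

For the figure, use the endpoint you have, with the four peaks in a lower-contour inset.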